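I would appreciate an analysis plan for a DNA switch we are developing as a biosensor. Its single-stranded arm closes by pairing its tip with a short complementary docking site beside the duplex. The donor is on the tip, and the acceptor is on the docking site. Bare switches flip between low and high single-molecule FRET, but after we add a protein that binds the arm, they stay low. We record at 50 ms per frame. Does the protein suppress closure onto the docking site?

Your present labels can answer that. Low FRET is ambiguous when someone asks whether an arm loops back anywhere on a duplex, since the tip might land far from the acceptor. That question calls for comparing acceptors a few base pairs apart. You are asking about one defined site, your acceptor is on it, and the bare switch shows that closure gives a high signal. You have no need to move the dye.

1. Correct the donor and acceptor intensities, ID and IA, and calculate E = IA/(IA + ID).

2. Excite the acceptor directly to exclude molecules that look low because it has bleached.

3. Define the open and closed levels from bare switches, and measure the bound baseline separately.

4. Examine a few hundred individual traces per condition, since a histogram can conceal rare closures.

5. Compare the fraction of time spent closed, and divide the number of closures by total open time to obtain a closing rate.

If closures become rare or vanish with protein, report that it suppresses docking at this site, within your 50 ms resolution.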